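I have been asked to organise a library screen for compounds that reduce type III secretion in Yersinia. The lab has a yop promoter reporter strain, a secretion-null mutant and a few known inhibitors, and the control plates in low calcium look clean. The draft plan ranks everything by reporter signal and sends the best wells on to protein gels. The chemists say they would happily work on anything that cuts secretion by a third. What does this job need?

Above all, it needs a secretion measurement on every compound. The reporter responds to blocked export through feedback, which seems to require roughly 70% inhibition or more. A compound giving 30–50% could look just like vehicle and never reach my gels. Relaxing the cutoff won't recover a missing signal, qPCR depends on the same feedback, and rescue of growth arrest is an unproven backup.

That threshold rests on few compounds, so I'll first titrate our inhibitors, including a partial one, and plot each readout against secretion on gels. Clean null controls only tell me that I can see a complete block. If the reporter does follow partial inhibition, I can keep it.

Otherwise, I'll pregrow a YopM–β-lactamase strain in low calcium at 26 °C, put 25 µl per well into 384-well plates, and add compounds at about 50 µM. After two hours at 37 °C, I'll spin the plates, combine 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin, and read absorbance (A) at 490 nm 30 minutes later.

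My inhibition score will be 1 − (A_compound − A_null)/(A_vehicle − A_null), allowing for cell density. Replicate noise will set the cutoff, ideally near 30%. Anything reproducible advances, whatever its reporter signal.

Next I'll rule out toxicity and β-lactamase inhibition, then run gels of native effectors and translocators, since they may respond differently.

Expression will help me sort the hits. I'll retest those that lower it in high calcium at 37 °C, where feedback is off, with an lcrF deletion to show that the signal can fall further. A drop confined to low calcium suggests feedback. A drop in both suggests an expression effect, so I'd check unrelated genes and virulence plasmid copy number.

Finally, I'll test translocation while watching the host cells for toxicity. Compounds blocking only that step would need a cell-based primary screen.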